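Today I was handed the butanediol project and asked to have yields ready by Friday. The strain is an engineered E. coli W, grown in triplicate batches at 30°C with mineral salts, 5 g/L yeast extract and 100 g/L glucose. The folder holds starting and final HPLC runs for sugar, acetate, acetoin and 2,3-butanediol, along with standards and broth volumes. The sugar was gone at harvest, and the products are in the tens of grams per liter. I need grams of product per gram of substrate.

Most people would start by dividing product formed by substrate consumed. Before I do, I should consider whether anything else in the broth could account for much of the product.

Yeast extract can. When cells are given a few grams per liter of acetate and make very little diol, the extract may supply almost all of it. An acetate-free control reveals this without curing it. For that job I would move to defined medium with vitamins and a single dose of about 0.9 g/L aspartate, ideally in a host lacking ldhA and adhE.

These batches, however, consumed 100 g/L glucose, twenty times the mass of the extract. Even if I generously allow half a gram of product per gram of extract, that gives only 2.5 g/L against tens of grams. Glucose has to be the main source. The ordinary calculation is appropriate, and the medium can stay.

Here is what I will do:

1. I will check the calibration curves and confirm that the diluted samples fall within their range.

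2. I will convert starting and final concentrations to masses using the recorded volumes, allowing for any broth withdrawn.

3. I will add acetoin and butanediol together, since the cells interconvert them, and subtract whatever was present at inoculation.

4. For each batch, I will calculate yield as grams of combined product formed divided by grams of glucose consumed.

5. I will compare each value with the theoretical maximum on glucose, about 0.5 g/g. Anything higher will send me back to the dilutions and standards.

6. I will report the mean and standard deviation, list acetate as a byproduct and state the full medium composition.

The folder already contains everything I need for Friday.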